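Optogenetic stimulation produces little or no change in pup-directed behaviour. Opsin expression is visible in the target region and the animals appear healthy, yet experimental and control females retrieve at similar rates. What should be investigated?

First find out whether the light is actually changing the cells' activity, because visible expression doesn't establish that. The likeliest problem is too little light reaching them. Measure output through the patch cord and a spare implant, aiming for roughly 5 to 10 mW at the tip for ChR2 at 473 nm, allowing for duty cycle if you measure during pulses. Then check that fibre tips sit about 0.2 to 0.5 mm above the expressing cells. Replace lossy cords or adjust coordinates accordingly.

Next, consider the stimulation pattern. Pulses of 5 to 10 ms at 10 to 20 Hz, after three to four weeks of expression, are a reasonable start, whereas continuous light or high frequencies can cause depolarisation block. The quickest biological check is to stimulate a few animals without pups, perfuse 90 minutes later and compare Fos in labelled cells with controls. Slice recording is more direct, and the better choice for an inhibitory opsin, which usually also needs bilateral delivery.

If the cells respond, look at the assay. Dams and experienced virgins retrieve so quickly that improvement is invisible and mild suppression is easily missed. Use naive virgins if you expect more care, and a larger or unfamiliar arena if you expect less in experienced animals. Start the light just before adding pups, and score latency, grooming and crouching blind. Rescoring existing videos costs little, so do that alongside the power check.

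If you expect suppression in virgins, check whether they first met pups without stimulation, since even one baseline or screen can establish care that stimulation no longer overrides. If so, run fresh naive females and controls with laser on, off, on, looking for the deficit mainly in session three. This order effect is uncertain beyond perifornical Ucn3 neurons, so pilot both orders if you can. In experienced animals, counterbalance on and off sessions as usual.

Finally, you may be reaching too few of the right cells, or a mixture with opposing effects. Plot each animal's effect against expression and placement, and confirm cell identity by staining. A more selective driver or projection targeting can help here.

If all of that checks out, activation may simply not alter retrieval. I'd then try inhibition, since cells can be necessary for a behaviour even when extra activity adds nothing.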